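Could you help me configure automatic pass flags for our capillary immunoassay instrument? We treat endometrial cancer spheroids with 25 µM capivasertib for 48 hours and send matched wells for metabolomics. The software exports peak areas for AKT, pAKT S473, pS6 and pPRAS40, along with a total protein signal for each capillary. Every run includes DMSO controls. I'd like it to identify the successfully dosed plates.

Extended exposure to ATP-competitive AKT inhibitors can leave cells with less AKT protein, whichever instrument measures it. A flag demanding a stable AKT peak could therefore reject good plates.

Divide each peak area by total protein, then by the corresponding DMSO value. Flag a pass when pS6 and pPRAS40 both drop and total protein is comparable. Let either reduced or unchanged AKT through. Use roughly three independent pilot runs to fix thresholds and the pAKT direction, which is usually upward but can be downward, before you collect metabolomics data.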